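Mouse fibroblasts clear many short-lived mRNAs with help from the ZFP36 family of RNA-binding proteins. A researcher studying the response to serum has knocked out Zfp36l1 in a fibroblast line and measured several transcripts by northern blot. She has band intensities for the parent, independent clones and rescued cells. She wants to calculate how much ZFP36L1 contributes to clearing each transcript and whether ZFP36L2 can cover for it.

A band reflects the proteins a cell actually makes. In a simple steady-state model, an RNA made at rate s has abundance

R = s / (k + aA + bB),

where A and B are the target and paralog protein levels, a and b are their activities on that RNA, and k covers other decay. A knockout sets A to zero and leaves the paralog at a possibly different level, B′. With synthesis unchanged,

R(knockout) / R(parent) = (k + aA + bB) / (k + bB′).

The ordinary reading assumes that both proteins were present and that B′ equals B. Clones and rescue share one background, so their agreement cannot establish this. Each assumption needs a measurement.

1. Above all, establish A and B. Assay every family member in the parent by RT-PCR and immunoblot, under the experimental conditions, beside an expressing line. Wild-type status is no guarantee, as human HAP1 cells can lack FASTKD2. That observation varies among laboratories and may have no counterpart in these fibroblasts, so check directly.

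2. If A is zero, the ratio is one however potent the protein is. Change lines, or compare the introduced gene with empty vector.

3. If B and B′ are zero, the ratio becomes 1 + aA/k, the effect of losing the target with no paralog to help. Report that background. Restore the paralog in parent and knockout, or use a line expressing both. A ratio closer to one after restoration supports compensation.

4. Measure B′ by reblotting the family and related decay machinery in the clones. A rise masks the target's contribution, and a fall exaggerates it. Confirm that rescue restores parental levels.

5. Because a and b vary among RNAs, compare single and double knockouts for each transcript, measuring precursor and mature forms.

6. Because the equation describes only RNA, measure translation before inferring a functional change.

If all members are expressed and the others remain unchanged, the ordinary reading holds.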